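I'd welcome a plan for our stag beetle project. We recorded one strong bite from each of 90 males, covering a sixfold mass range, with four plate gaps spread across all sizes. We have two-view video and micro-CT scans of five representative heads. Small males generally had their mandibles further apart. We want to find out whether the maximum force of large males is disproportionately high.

Each reading is a male's peak force multiplied by a fraction set by his distance from his best opening angle. That angle can change with size, so narrower bites need not be more favourable, and a single curve could shift your exponent in the wrong direction.

First correct readings for sensor alignment and leverage to obtain tip forces. Then model each scanned head:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

V is muscle volume, Lo the out-lever and Lopt optimal fibre length. Rotate the mandible digitally to obtain fibre length L, pennation φ and in-lever Li. Borrow peak stress σ and shape β from a close relative.

The crucial step is to fit the angle where L equals Lopt separately for each class, by nonlinear least squares. Aim for at least eight males within about 25% of each scanned male's mass. Regress that angle on mass before considering a shared value.

Normalise each curve by its maximum, divide tip forces by the resulting fractions, and refit the log-log slope. Check that scatter shrinks and residuals lose their dependence on angle.

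Support for the shift comes from one ant species and assumes maximal effort, so let your beetles establish its direction.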